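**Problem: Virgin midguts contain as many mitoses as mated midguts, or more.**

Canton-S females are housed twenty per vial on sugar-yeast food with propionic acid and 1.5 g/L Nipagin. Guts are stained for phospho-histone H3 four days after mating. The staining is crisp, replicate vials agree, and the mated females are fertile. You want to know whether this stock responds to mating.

**Remedy:** Tilt the virgin vials under a lamp and look for a mucous sheen. Microbes can overgrow food that holds only virgins, probably for lack of burrowing larvae, and microbial stress can raise mitoses severalfold. Replicates will still agree if most control vials are affected. If you see film, raise Nipagin to 3 g/L in both groups, match the solvent, and supply fresh vials every day or two. This dose is a rule of thumb, so verify that the film disappears while survival and laying stay normal. Judge the stock only once virgin counts are low on clean food.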